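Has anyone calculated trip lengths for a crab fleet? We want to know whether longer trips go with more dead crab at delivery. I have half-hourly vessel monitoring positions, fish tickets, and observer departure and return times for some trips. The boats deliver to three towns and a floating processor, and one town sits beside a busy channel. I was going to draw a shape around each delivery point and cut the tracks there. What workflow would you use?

Cutting at shapes requires positions inside them. Even under mandatory transmission, roughly one trip in eight can lack one at an end. A silent delivery fuses two trips, and flagging it still leaves you without their durations.

1. Tabulate gaps and their locations. If those near ports are negligible, your shapes will do for splitting. Remove positions implying speeds your boats cannot reach.

2. Give each town and the processor a zone. Use a radius of 10 nautical miles where boats approach only to call, and shrink it where they fish or pass, as in your channel. Mark crossings as provisional boundaries.

3. Recover unrecorded calls, which matters most. Calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are distances to port before and after the gap and v is transit speed. Split when a boat disappears inbound and reappears outbound with time to stop. Near the channel, also use speed to distinguish stopping from passing. Tune each port's thresholds on known trips.

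4. Match tickets by vessel, dates and fishing area to identify missing ports. If reaching a ticket's port demands an impossible speed, use the port nearest the last position.

5. Extend trips to the dock. For small zones, add distance divided by speed. For large ones, add the mean dock-to-boundary time from gap-free tracks, by port and direction. Otherwise a 10-mile zone loses about an hour and a half at each end.

6. Drop trips of about four records or fewer, which are usually repeated boundary crossings.

Compare with observer times, allowing about two reporting intervals, and plot disagreements because observers also make mistakes. Inspect unusually long trips, especially those with gaps over four hours. Half-hourly data cannot reliably time trips under about 200 minutes. Thresholds are local and the gain over shapes alone is not well measured, so check both approaches against your observers.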